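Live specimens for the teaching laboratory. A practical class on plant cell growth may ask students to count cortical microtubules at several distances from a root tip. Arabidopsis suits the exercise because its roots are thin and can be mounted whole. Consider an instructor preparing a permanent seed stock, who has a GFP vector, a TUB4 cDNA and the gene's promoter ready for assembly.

Assembled unchanged, these parts give filaments in shoots but only a cytosolic glow in roots. The instructor should first convert tubulin codon 166 from threonine to alanine, removing a phosphorylation site and greatly improving root incorporation. GFP goes at the N-terminus, under about 1.5 kb of native promoter. Overexpression from 35S is a poor alternative because it reduces growth and survival. About ten lines should be inspected for distinct root filaments. Such plants reportedly grow normally, but this qualitative claim warrants comparing root length, skewing and twisting with untransformed seedlings before bulking seed.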